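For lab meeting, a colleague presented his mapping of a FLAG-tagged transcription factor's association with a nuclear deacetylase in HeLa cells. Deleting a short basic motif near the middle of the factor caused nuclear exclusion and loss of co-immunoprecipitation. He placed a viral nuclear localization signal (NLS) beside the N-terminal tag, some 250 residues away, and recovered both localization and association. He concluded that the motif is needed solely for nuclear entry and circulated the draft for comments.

The experiment shows that a protein carrying a different basic motif can associate with the deacetylase. It does not show that the native motif takes no part in association, because the viral NLS may be standing in for it. A separation of 250 residues offers no assurance, as a flexible terminus can reach distant surfaces. For now, the draft should state that the motif's role in binding is unresolved.

I recommend the following revision, built around point mutants that need no rescue. A complete alanine replacement would not qualify, since it too would be stranded in the cytoplasm.

1. Identify the four-residue classical monopartite core within the motif. Preserve its basic first, second and fourth residues, on which importin depends. Other classes of signal would need their import-tolerant positions identified first.
2. In the wild-type factor, without the viral NLS, replace only the third residue. Prepare an alanine version and a more conservative version. If a nuclear paralog associates poorly with the deacetylase, take the replacement from its NLS.
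3. Demonstrate by immunofluorescence that each mutant is still nuclear. Then compare both with wild type and the deletion in one co-IP experiment.
4. If such a paralog exists, change its own NLS to match the factor's motif, check that localization is unaffected, and test for a gain. Cover all candidate sites, because neighboring domains may obstruct some. A positive result adds weight, whereas a negative one carries little.

Loss of association by a nuclear point mutant would overturn the import-only conclusion despite the rescue. Preserved association would not confirm that conclusion, since the untouched basic residues could support both import and binding.

His interpretation may yet be right. Evidence that such rescues mislead is limited, and the stand-in explanation has not been tested, but these mutants let him check his own protein. Whatever he finds, he should not infer direct contact or physiological importance from co-IPs of overexpressed proteins.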